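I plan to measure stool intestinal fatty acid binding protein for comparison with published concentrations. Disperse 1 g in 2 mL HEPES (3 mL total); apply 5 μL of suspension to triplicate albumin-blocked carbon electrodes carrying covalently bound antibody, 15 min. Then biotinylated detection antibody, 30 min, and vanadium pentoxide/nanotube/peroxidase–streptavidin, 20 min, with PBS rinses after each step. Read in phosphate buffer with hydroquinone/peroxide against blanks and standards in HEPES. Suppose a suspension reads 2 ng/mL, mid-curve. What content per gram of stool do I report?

The electrode responds to benzoquinone, formed when a catalyst at its surface oxidises hydroquinone with peroxide. The current therefore depends on how much catalyst survives the rinses and how accessible the carbon remains. Converting it to concentration assumes that stool and HEPES standards behave alike in both respects, yet this sample is an unclarified slurry containing roughly one-third stool.

Stool could hide signal. Mucus, fat and particles can coat the surface and obstruct capture, while bile salts and proteases can disturb the antigen or antibody. Albumin blocking and rinsing help, but cannot restore binding that failed during the 15-minute incubation. Stool immunoassays commonly use clarified extracts diluted tens of times or more. At only threefold dilution, a twofold error is plausible, enough to spoil a comparison with published values.

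Stool could also add signal. Retained haem has peroxidase-like activity, and adherent debris can trap the nanotube label. Soluble electroactive compounds should largely disappear over three rinses, but sticky material may remain. A stool containing no target could thus read above the HEPES blank, and a mid-curve current with close triplicates would not reveal this.

The net error needs measuring. Clarified extract should be diluted serially, with known antigen added to parallel portions of stool before extraction. Recovery of roughly 80–120% and agreement between dilution-corrected results would support buffer calibration. Electrodes carrying an irrelevant antibody would reveal added background, which standard addition alone cannot correct.

The arithmetic gives 2 ng/mL × 3 mL ÷ 1 g = 6 ng/g wet stool, and the 5 μL aliquot does not enter it. This is only an apparent content and should not yet be compared with published concentrations. If the checks pass, report 6 ng/g. Otherwise, remeasure a clarified, more dilute extract using background correction and standard additions.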